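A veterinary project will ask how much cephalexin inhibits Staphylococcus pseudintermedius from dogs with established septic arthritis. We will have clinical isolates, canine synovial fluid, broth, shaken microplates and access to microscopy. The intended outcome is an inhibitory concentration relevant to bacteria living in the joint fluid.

Dosing broth at inoculation is the natural first choice. However, Staphylococcus aureus in shaken bovine joint fluid forms microscopic aggregates, then visible clumps, and can need many times more antibiotic, especially when dosed late. Should our canine system share that behaviour, broth would overstate potency.

Even S. aureus results vary between laboratories, so we will first follow our isolates in canine fluid by microscopy. Without aggregates, we will just compare fluid against broth. With them, we will also dose each size as it appears, matching loads and reporting differing responses separately.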